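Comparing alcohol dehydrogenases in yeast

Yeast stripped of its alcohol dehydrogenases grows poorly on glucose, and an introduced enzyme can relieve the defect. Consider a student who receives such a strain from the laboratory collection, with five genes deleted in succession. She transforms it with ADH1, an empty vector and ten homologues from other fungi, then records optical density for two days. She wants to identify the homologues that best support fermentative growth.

Her first comparison should be between the ADH1 transformant and the wild-type parent. Scoring homologues against ADH1 alone assumes that the host is otherwise healthy. Successive deletions can leave unrelated damage that sets a maximum growth rate, and enzymes of very different activity then reach that same maximum.

The procedure has three stages.

1. Culture the parent, the empty-vector host and the ADH1 host in one medium. Obtain µ from the exponential slope of ln(OD) against time, and compute µ(ADH1 host)/µ(parent).

2. Read this fraction together with the spread of the candidates. Good recovery with clear separation justifies keeping the host. Poor recovery with near-identical rates calls for a new one. No universal threshold is established, since expression and plasmid load also matter.

3. Where needed, make only the required deletions with Cas9 in a healthy parent and remove the guide plasmids. Repeat the controls and all ten homologues, including the apparent losers.

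Remaining ties are investigated by measuring activity in extracts. Product and by-product measurements complete the selection.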